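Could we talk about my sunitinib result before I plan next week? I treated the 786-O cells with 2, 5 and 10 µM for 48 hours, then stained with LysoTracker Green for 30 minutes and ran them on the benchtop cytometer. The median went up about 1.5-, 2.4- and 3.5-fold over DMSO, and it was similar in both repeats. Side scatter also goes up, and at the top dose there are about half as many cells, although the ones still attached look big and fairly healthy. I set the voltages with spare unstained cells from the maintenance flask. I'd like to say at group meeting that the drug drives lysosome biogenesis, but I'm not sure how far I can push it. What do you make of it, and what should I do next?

I wouldn't claim biogenesis yet, because some or all of that signal could be sunitinib itself. It fluoresces green and accumulates in lysosomes, and your untreated, unstained cells can't control for that. Real lysosomal expansion is plausible and fits the side scatter, but bigger cells also hold more dye.

Next week, I'd work in this order:

- Repeat the doses, splitting each sample, including DMSO, into tubes with and without LysoTracker. Use identical settings and subtract each matched unstained median. If the increase disappears, drug fluorescence explains your result.
- If that background is substantial, switch to LysoTracker Deep Red at about 50 nM, keeping the drug-only controls. It still depends on lysosomal pH, which sunitinib can alter.
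- Image LAMP1 in far-red, measuring puncta number and size relative to cell area, to separate more lysosomes from swollen ones or larger cells.
- Test biogenesis with TFEB/TFE3 nuclear localization and qPCR for LAMP1, CTSD and GPNMB at 6 and 24 hours. Use 250 nM Torin 1 as a positive control, and favor 2 and 5 µM sunitinib to limit the effects of arrest or cell loss.

At group meeting, you could say, "Sunitinib increases green fluorescence and side scatter, and I'm testing how much reflects drug accumulation versus lysosomal expansion."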